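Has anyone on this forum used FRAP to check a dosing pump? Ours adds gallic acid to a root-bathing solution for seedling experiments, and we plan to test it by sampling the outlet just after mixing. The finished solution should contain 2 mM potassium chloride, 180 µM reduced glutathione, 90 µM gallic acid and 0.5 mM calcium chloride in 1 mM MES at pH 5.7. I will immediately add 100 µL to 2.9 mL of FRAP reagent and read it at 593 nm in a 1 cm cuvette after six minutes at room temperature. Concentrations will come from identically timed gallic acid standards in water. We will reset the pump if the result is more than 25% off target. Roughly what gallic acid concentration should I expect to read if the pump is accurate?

Would I simply expect 90 µM? Only if gallic acid gives the same colour in this mixture as in water, because FRAP counts the iron reduced by everything present.

Could the salts or MES matter? The dilution is 3,000 µL / 100 µL = 30-fold into acidic buffer, and none of them appreciably reduces iron, so I dismiss them. Immediate sampling at pH 5.7 also makes prior air oxidation unlikely.

Can I ignore glutathione because it responds weakly in FRAP? On its own it reacts slowly at pH 3.6, but here it sits beside gallic acid that is being oxidised to semiquinones and quinones. A thiol can reduce those products back, or add to a quinone and form a conjugate that can be oxidised again. Gallic acid could thus pass glutathione's electrons to iron during the six minutes. Neither water standards nor a glutathione-only blank would capture that.

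How large could the effect be? If I assume roughly five electrons per gallic acid, it supplies 90 × 5 = 450 µM of electrons. One electron per glutathione adds 180 µM, giving an apparent (450 + 180) / 5 = 126 µM. Complete conjugation and reoxidation, at two electrons each, would give (450 + 360) / 5 = 162 µM. Both exceed your reset limit of 90 × 1.25 = 112.5 µM, although incomplete reaction would give less.

What, then, do I expect from an accurate pump? My estimate is roughly 125 µM. I am fairly confident that the reading will be high, but much less sure by how much, since I have inferred the coupling and its speed. The risk is that you turn down a pump that is working properly, so I would make the gallic acid standards freshly in the complete bathing solution, including 180 µM glutathione, and apply the 25% rule against that curve.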